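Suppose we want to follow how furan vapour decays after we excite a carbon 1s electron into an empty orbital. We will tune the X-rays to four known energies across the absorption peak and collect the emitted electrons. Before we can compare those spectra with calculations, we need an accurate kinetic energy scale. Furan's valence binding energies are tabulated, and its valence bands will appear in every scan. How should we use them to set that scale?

You'll want to use the first band's vibrational origin, but resonance can make an origin unidentifiable. That happens in pyrrole at the carbon edge, where the second band changes much less, so check furan. Record spectra several eV below resonance and at your four energies, keeping slits and pass energy identical. Overlay them in binding energy without aligning peaks. Can you still identify the origin? Then keep it. Otherwise, try the prominent peak of the least changed band. If it stays measurable and holds its position, shift your axis to put it at the photon energy minus its direct binding energy.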